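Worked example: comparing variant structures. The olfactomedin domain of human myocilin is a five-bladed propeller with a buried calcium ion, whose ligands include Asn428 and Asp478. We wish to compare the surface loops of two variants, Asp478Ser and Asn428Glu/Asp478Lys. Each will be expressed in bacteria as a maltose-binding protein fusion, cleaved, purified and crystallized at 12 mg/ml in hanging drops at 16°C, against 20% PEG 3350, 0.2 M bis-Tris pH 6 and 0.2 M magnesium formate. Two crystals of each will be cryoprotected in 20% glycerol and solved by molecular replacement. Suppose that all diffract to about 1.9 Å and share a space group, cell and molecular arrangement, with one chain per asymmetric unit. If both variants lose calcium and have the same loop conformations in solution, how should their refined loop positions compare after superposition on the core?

The loops should superimpose closely. As a rough guide, well-ordered backbone atoms should agree to within a few tenths of an ångström, with somewhat more scatter in mobile segments and local side-chain differences at the substituted residues.

Surface loops can be moved by neighbouring molecules in a crystal, so it is reasonable to ask whether packing could create a false difference between the variants. For that to happen, equivalent loops would need to meet different surroundings. Here the space group, cell and molecular arrangement are the same, and each crystal has only one chain per asymmetric unit. Every loop therefore faces the same neighbours in both structures. The crystallization solution, temperature and cryoprotectant also match. A contact might select one conformation from those a loop adopts in solution, but it should select the same one in both variants, leaving the comparison intact.

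At 1.9 Å, coordinate error for well-ordered atoms is roughly 0.1 to 0.2 Å, so the maps will define the ordered loops well. The two crystals of each variant provide a practical measure of ordinary variation, and differences between variants should be about as small as those between duplicates. Any loop that is too mobile to place should have weak density and high B factors in both.

After superposition on the propeller core, the two calcium-free variants should show essentially the same loop positions.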